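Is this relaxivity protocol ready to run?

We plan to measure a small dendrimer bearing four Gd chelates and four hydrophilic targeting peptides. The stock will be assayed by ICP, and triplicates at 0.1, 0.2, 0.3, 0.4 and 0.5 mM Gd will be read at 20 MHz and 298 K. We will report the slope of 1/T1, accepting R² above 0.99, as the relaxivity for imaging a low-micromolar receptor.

Best answer. Your analysis builds in a constant that your design barely tests. If a built-in assumption is wrong, the fitted numbers shift to cover for it, often with a handsome fit. Such shifts also occur in dating evolutionary trees, where holding a misplaced root fixed distorts the branch durations, although there model checks often reveal the trouble.

You are holding r1 fixed across concentration. Even a short hydrophilic peptide with one chelate can double its r1 between 0.02 and 2 mM, apparently through self-association. Your dendrimer might not associate, but with four peptides it needs testing. A fivefold range could look straight while giving a slope above the value relevant to your receptor.

So respace the samples before running: 0.02, 0.05, 0.1, 0.25, 0.5, 1, 1.5 and 2.5 mM Gd, as solubility allows. Keep the triplicates at the low end and add replicate blanks. Calculate [1/T1 − 1/T1(buffer)]/c for each sample and plot it against log concentration with error bars. Report a single relaxivity only if that plot is flat. If it rises, show the curve and quote the dilute plateau with its concentration range.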